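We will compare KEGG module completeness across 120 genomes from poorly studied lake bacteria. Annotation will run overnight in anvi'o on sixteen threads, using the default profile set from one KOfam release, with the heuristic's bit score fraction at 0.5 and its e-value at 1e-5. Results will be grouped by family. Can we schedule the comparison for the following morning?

Unfamiliar organisms are being judged by cutoffs learned from familiar ones. When such cutoffs are final, divergent homologs drop out and pathways look broken. Some pipelines also need time for the opposite problem, since MicrobeAnnotator v2.05 accepts any hit to a profile without a threshold.

Your run covers both already. Anvi'o skips thresholdless profiles by default. With your settings, it also reconsiders unannotated proteins down to half the threshold, assigning an ortholog only when all qualifying hits name the same one. No separate cleanup needs scheduling.

1. Run the annotation as drafted.
2. Calculate module completeness directly from its calls.
3. Compare the families in the morning.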